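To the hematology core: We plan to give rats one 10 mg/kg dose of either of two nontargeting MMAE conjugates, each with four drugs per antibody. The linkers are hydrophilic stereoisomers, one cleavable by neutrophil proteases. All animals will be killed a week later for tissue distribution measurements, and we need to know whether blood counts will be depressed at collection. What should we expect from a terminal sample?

Reply: You are taking one early look, which misleads when a slow effect is declared absent before it can develop. Latex films scanned just after wetting seem to lack one kind of bound water, probably because it has yet to soak in. Likewise, marrow injury from cleavage seems to build over repeated doses, so your sample couldn't acquit the cleavable linker.

However, you only need the animals' condition at collection, and damage that further doses might cause cannot change that. On limited evidence, expect no clear suppression in either group. Send us the terminal blood as planned, and we will run routine neutrophil and reticulocyte counts.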